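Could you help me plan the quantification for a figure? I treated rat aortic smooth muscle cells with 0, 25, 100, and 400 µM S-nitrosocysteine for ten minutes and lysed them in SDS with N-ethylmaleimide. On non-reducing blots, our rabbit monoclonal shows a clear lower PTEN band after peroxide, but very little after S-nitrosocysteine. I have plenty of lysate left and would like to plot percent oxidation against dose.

Base your figure on the upper, reduced band. Your antibody may largely miss the PTEN that S-nitrosocysteine oxidizes, in which case the lower band's share of the signal will understate oxidation. Peroxide can give a different product, so that control cannot settle this.

Remove excess N-ethylmaleimide and divide every lysate, including the untreated one, into three tubes. Add vehicle, 20 mM ascorbate, or 20 mM DTT, and leave them in the dark for 30 minutes at 25°C. Stop with non-reducing sample buffer containing 100 mM maleimide, then run matched aliquots together.

Normalize each upper band to total-protein stain. Avoid summed PTEN, which shrinks when oxidized protein goes unseen. Calling the vehicle value R, plot percent loss as 100 × (1 − R_dose/R_untreated).

Your DTT lanes should be level across doses. If they decline, consider degradation, cell loss, irreversible oxidation, or incomplete reduction. If DTT brings the band back and ascorbate does not, a disulfide is likely, whereas ascorbate rescue suggests an S-nitrosothiol. Try your ascorbate on a known S-nitrosothiol before trusting a negative result.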